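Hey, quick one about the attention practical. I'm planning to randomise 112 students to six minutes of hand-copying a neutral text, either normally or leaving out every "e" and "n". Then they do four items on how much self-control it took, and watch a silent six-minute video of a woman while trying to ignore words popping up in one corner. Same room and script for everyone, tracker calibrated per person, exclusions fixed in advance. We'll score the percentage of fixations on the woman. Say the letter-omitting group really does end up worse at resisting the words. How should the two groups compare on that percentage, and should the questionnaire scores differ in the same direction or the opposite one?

The letter-omitting group should have a lower percentage of fixations on the woman and higher questionnaire scores, so the two measures should differ in opposite directions. That assumes you score all four items so that higher means more self-control was needed.

Leaving out every "e" and "n" means repeatedly overriding a well-practised writing habit, which should feel more demanding than ordinary copying. The questionnaire is your manipulation check, and it captures how much control the copying took. The gaze score captures how well people control their attention afterwards. If they are worse at resisting the words, more of their fixations go to the corner, leaving a smaller share on the woman.

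Expect the ratings to separate more clearly than the gaze scores, since they ask directly about the thing you changed. Both groups will probably still look at the woman most of the time, with plenty of overlap between individuals. With random assignment and the same procedure for everyone, you can simply compare the group means on each measure.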